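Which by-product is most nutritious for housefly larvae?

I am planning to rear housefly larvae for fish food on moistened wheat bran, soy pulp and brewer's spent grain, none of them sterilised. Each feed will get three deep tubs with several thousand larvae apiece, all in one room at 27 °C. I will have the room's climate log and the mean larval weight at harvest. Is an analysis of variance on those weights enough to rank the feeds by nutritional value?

Best answer: You also need daily temperatures from inside the tubs. In bulk black soldier fly rearing, feeds sharing a room can differ at the core by over 20 °C midway through, yet read alike at harvest. Check for the same in houseflies, since your room log would miss it.

Add three tubs of chicken feed as a control. From day zero, record core, edge and room temperatures, weigh a sample and note where the larvae gather. Plot temperature beside weight. If feeds differ in temperature no more than replicate tubs do, run your analysis as planned.

Why would feed heat up? Microbial and larval metabolism is the likely source, though that is unconfirmed. Whether the heat harms growth is a separate, unsettled question. Spent grain's fibre could both trap heat and resist digestion, giving hot tubs and small larvae without one causing the other.

Neither uncertainty changes your job. Wherever the curves diverge, withhold the nutritional ranking and report growth as the combined effect of the feed and the conditions it generates.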